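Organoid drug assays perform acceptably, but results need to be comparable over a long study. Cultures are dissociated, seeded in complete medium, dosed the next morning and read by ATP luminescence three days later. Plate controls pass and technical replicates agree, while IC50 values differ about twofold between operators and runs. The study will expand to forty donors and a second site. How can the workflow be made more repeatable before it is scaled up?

I would standardise the state of the cultures at dosing and correct for growth rate. Twofold IC50 variation is fairly ordinary for organoids, and agreement within plates points to differences between runs, most likely in recovery and growth, followed by medium and drug preparation.

Start from cultures a fixed number of days after splitting, within a window of about five passages. Specify digestion time, strainer size and counting method, and require at least 80% viability. Replace next-morning dosing with a fixed recovery of two to three days, since freshly dissociated cells carry over differences in handling. Choose a density for each donor that keeps vehicle wells growing throughout, and keep Y-27632 exposure constant.

Read a separate plate at dosing so you can calculate growth rate corrected (GR) metrics, with an ATP standard to link reading days. Report area under the curve too, as it is usually steadier than IC50. If many donors manage less than one doubling, extend treatment to five days for the whole study.

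Reserve common lots of matrix and growth factors, especially conditioned medium, and test replacements alongside the old lots. Supply both sites with single-use drug aliquots from one source and equalise DMSO, ideally at 0.1%. Fix the readout as well, for example 30 minutes at room temperature, five minutes of shaking with reagent and 25 minutes of incubation.

To find the largest source of variation quickly, have two operators each seed plates from one culture, then each dose half of both sets. Differences that follow the seeder implicate cell handling, while those that follow the doser implicate dilutions. Automate that step if training doesn't close the gap.

Before expanding, bank a reference organoid line to include in every run, and have both sites test the same three to five donors three times to set acceptance limits. If a site offset persists, centralise the assay or model the offset using shared donors, keeping clinical groups balanced across sites.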